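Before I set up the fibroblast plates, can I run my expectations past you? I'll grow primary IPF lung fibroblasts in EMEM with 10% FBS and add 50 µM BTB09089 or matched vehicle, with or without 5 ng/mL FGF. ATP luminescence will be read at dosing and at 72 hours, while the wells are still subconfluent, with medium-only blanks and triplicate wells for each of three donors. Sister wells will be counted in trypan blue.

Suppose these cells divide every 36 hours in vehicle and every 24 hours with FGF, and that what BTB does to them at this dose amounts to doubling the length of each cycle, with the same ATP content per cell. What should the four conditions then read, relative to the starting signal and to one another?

I'll follow a fibroblast from dosing. In vehicle, it has time for two 36-hour cycles, or three 24-hour cycles with FGF. With BTB, those cycles take 72 and 48 hours, allowing one and one and a half doublings. A single cell can't divide half a time, but its neighbours are scattered around the cycle, so the population grows approximately smoothly. It still has serum and room to spread on day three, so it should still be cycling when lysed.

Could 50 µM BTB kill it, making toxicity look like slower growth? To produce the same endpoint with unchanged cycling, death would have to remove half the expected yield without FGF and about 65% with it. Your supposition is that BTB only lengthens the cycle, so death doesn't enter this prediction. In the actual plates, killing on that scale would probably show as floating cells, debris or trypan-positive cells, provided the sister counts include the supernatant.

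I also wonder whether a slowly cycling cell would grow larger and carry more ATP to the reading. You have specified equal ATP per cell, and the sister counts would expose any substantial departure, so I can treat blank-subtracted light as proportional to cell number.

Relative to the starting signal, I expect 4-fold for vehicle, 8-fold for FGF, 2-fold for BTB and about 2.8-fold for BTB plus FGF. Relative to vehicle at 72 hours, these are 1, 2, 0.5 and 0.71. BTB therefore lowers the endpoint by 50% without FGF and about 65% with it, while FGF raises it 2-fold in vehicle and 1.4-fold in BTB. I wouldn't read the larger percentage as selective inhibition of FGF signalling, because BTB halves the number of doublings in both cases.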